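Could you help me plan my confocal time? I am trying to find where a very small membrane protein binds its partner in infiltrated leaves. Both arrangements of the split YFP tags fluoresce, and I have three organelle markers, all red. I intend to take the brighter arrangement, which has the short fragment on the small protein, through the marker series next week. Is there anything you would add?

Take both arrangements through all three markers, making six mixes plus controls, and compare them side by side. Either fragment can obstruct a targeting signal, so a bright sample may be missing an entire compartment, even with the shorter tag. Start at a total OD600 of 0.3, view live tissue on day three, and then vary the dose. Move the tag to the small protein's other end too, because both changes can alter its destination. Report any differing patterns, and never rule out an organelle from a single arrangement.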